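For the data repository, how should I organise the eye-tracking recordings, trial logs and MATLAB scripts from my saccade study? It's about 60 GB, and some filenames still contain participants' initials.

I'd use a BIDS-style layout, with one folder per participant (sub-001 and so on) holding recordings and trial logs under matching names, such as sub-001_task-saccade_run-01. Keep native tracker files in sourcedata, scripts in code and processed results in derivatives. Include tab-separated exports so that nobody needs MATLAB or the vendor's software.

Deal with the initials on a copy, leaving the originals untouched. Rename by script from a lookup table of new random IDs, and keep both script and table out of the deposit. Initials and dates also survive in recording headers, logs, .mat variables, hard-coded paths and Git history, so search those too, and withhold any native files you can't clean. Leave out eye videos, and check that your consent covers sharing.

Add a README giving the tracker, sampling rate, screen geometry, viewing distance, calibration, saccade criteria, exclusions and MATLAB version. Define every column and unit, and explain how log trials match tracker messages. CC0 or CC BY is usual for data, and MIT for code.

Your institutional repository is the first place to try, particularly if you need controlled access. Zenodo also works, but its standard limit is 50 GB, so check your compressed size. Zip by participant and include checksums. Before publishing, download the deposit to another machine and regenerate one figure, which will expose anything the renaming broke.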